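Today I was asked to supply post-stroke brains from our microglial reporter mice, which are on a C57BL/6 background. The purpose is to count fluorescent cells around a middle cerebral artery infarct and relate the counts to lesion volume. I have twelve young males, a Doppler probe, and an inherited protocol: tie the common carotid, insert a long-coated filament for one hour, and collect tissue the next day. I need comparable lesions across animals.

These reporters probably share their background's anatomy, with many posterior cerebral arteries fed only by the carotid. Tying it could infarct the hippocampus and thalamus too, roughly doubling some lesions and distorting my counts.

I will enter by the external carotid stump and leave the common and internal carotids flowing. A temporary pterygopalatine tie will restrict collateral supply, and a 1.5 mm coating should clear the posterior artery's origin. I need all three.

Experience elsewhere is mixed and this line needs validating, so I will examine posterior sections first. Doppler alone cannot reassure me.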